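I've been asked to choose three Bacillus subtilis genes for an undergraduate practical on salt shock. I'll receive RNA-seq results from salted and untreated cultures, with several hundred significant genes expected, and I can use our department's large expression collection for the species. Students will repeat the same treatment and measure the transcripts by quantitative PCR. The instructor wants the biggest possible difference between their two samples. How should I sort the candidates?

These numbers will come from comparing normalized read counts between two sets of cultures, and each ratio will partly reflect how changeable that gene is in general. In B. subtilis, significant genes that swing widely across conditions tend to have the larger fold changes.

When would that matter to me? If I were interpreting pathway enrichment, I would estimate each gene's general variability from a diverse collection and see whether it tracked the size of the changes. Given a positive correlation, I would show the enrichment before and after regressing it out.

But the instructor wants a big difference between two tubes, so the size of the change is itself the goal. A gene that also responds to heat and starvation will serve the class perfectly well. Adjustment could promote a normally steady gene whose modest shift would be harder for beginners to see.

I'll sort the significant genes by ordinary absolute log2 fold change and take the top three that are suitable for a PCR assay.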